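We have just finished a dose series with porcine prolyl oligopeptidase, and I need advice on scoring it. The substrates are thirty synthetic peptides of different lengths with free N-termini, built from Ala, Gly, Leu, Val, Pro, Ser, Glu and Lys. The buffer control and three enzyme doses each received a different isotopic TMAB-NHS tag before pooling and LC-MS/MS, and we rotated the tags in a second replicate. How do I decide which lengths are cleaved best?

Calculate 1 − enzyme intensity / control intensity for all thirty peptides at each dose, and read the result as the fraction cleaved.

That reading can fail with TMAB-NHS when a peptide contains Tyr or His, which reagent impurities can iodinate, or Cys, which they can cyanylate. Such peptides lose signal unevenly between tags and are normally excluded. None of those residues is among your eight building blocks, so these reactions have no target and your whole panel stays in.

Make the usual identity checks. Each peptide should carry one tag at its N-terminus and one per Lys, with a fitting charge and fragments that mostly match b or y ions.

Then classify by the highest dose, counting a loss of at least 60% as good cleavage and 20–60% as weak. The loss should build with enzyme concentration and agree between your replicates. Keep any rising fragments in a separate product table. Plot cleavage against length, comparing peptides with similar residues around the proline, and use a lower dose to separate any that are fully consumed at the highest.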